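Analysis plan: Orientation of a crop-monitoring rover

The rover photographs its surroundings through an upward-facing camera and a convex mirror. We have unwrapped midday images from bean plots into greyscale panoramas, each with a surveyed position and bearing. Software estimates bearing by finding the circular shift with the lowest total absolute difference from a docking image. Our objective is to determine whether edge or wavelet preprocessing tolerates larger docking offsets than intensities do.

The primary comparator will be intensities with sky pixels set to zero in docking and test images. We will inspect the masks and verify reduced sky-to-crop contrast. Untouched greyscale will be secondary, because bright sky can make nearby outlines dominate matching, whereas both filters already discard uniform sky. Masking alone may reverse the ranking.

At 0.5, 1, 2 and 4°/px, we will report the offset where 10% of positions exceed 22.5° error. A filter will count as superior only if it outperforms the primary comparator. Any wavelet advantage is anticipated at the finest resolution, where distant texture remains visible.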